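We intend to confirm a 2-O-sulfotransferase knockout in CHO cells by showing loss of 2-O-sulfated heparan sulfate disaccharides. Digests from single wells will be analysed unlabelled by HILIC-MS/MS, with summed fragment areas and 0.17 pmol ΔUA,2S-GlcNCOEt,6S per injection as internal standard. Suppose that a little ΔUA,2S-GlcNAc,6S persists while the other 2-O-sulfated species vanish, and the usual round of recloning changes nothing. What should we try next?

You are trying to demonstrate an absence after deliberately adding something very like the missing compound. As the true amount approaches zero, whatever the addition contributes becomes the whole reading. No improvement to the biological material can remove a signal that arrives afterwards.

Your standard has the same sulfation as the persistent disaccharide and just one extra CH₂. Its background would look like residual enzyme activity, so you might discard good clones or go hunting for a compensating enzyme. The disappearance of the other 2-O-sulfated products would strengthen my suspicion.

I would test the internal standard next, because it can impose a detection floor on this particular analyte. At your spike, that may be around 0.25 pmol, about ten times the amount at which the others are measurable. The explanation is probably some N-acetyl compound in the standard, though it hasn't been demonstrated.

Before injecting any wild-type digest, run plain solvent and replicate vials of standard alone. Try half and double your usual spike too. A peak originating in the standard should rise and fall in raw area accordingly. If it does, change lot or cut the spike to the minimum that gives precise areas, matching it in the calibrants. Estimate the detection limit as 3.3s/slope, taking s from the analyte-to-standard ratios of spiked blanks. Where a clone cannot be distinguished from those blanks, report the disaccharide as not detected and state that limit.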